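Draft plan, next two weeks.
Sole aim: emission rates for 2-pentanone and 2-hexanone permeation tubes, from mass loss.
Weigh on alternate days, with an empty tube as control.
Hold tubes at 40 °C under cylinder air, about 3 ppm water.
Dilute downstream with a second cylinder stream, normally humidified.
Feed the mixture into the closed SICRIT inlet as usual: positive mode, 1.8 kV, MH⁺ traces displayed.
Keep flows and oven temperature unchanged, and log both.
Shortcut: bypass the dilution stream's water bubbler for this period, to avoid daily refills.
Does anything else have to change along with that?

Bypassing the bubbler will make the gas reaching the SICRIT source much drier. Water takes part in the proton-transfer chemistry of that discharge, so the MH⁺ signals for both ketones may change, along with the balance of clusters, fragments and other ions. That would matter if the traces were being used to calibrate the instrument or infer emission. For these two weeks, however, the rates come entirely from mass lost over time, and ionization does not enter that calculation.

The question is then whether the bypass can affect the tubes themselves. Their output depends mainly on temperature, wall permeability and the ketone inside, provided the sweep gas keeps the outside concentration low. They remain at 40 °C in the same cylinder air at the same flow. The bubbler is on a separate stream that joins downstream, so the tubes were already seeing about 3 ppm water and will continue to do so. There is no new drying transient that could be mistaken for ketone loss.

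Removing the bubbler takes away a little flow resistance on the dilution branch, but the flows are being held and logged. Any small pressure change at the junction should have a negligible effect on permeation, which is driven by the ketone's own partial pressure difference across the wall. Drier lines might adsorb the ketones differently, but material that has left a tube counts as lost mass wherever it ends up. Handling effects and balance drift are the same as before, and the empty tube tracks them. Weighing on alternate days gives seven or eight points for each slope, with the scatter indicating how well it is determined.

Nothing else has to change. The displayed traces may shift while the gas is dry, but that would be no evidence of a change in emission, and correcting it would add nothing to the gravimetric result. Bypass the bubbler for the two weeks and take the rates from the control-corrected mass slopes as planned.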